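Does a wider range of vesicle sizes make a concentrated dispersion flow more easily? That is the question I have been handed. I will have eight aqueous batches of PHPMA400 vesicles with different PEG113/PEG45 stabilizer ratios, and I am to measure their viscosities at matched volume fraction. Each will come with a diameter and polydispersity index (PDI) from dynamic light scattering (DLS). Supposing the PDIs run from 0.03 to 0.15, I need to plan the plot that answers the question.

A quick plot of viscosity against PDI could put a mixed-shape batch at the "uniform" end, and I would then attribute to size spread something that belongs to morphology. In these dispersions, spheres and vesicles together can give the same PDI below 0.1 as uniform vesicles. Ranking by PDI can also reverse the order from small-angle X-ray scattering (SAXS), although the evidence for a large reversal comes from mixed-shape material. Careful rheometry cannot repair a wrong horizontal axis, so that axis needs my attention first.

I will start by recording diameter and PDI at 0.1% w/w in deionized water, as screening information. I will not convert PDI to a width by taking its square root, because that assumes a single narrow population.

Next I will examine several transmission electron microscopy fields for each of the eight batches. This matters most, since it determines which samples belong in the comparison at all. Anything containing spheres alongside vesicles gets flagged, however low its PDI.

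Then I will collect SAXS on the pure vesicle batches, starting at 1.0% w/w, and look for the multiple fringes that accompany narrow distributions. I should ask about access early, as I may need synchrotron data.

For the fits, I will use a vesicle model with Gaussian distributions of radius and membrane thickness. I will hold the structure factor at 1, fix both stabilizer radii of gyration and leave out the smeared points beside the beamstop.

From each fit I will take the standard deviation of the mid-membrane radius as a percentage of its mean. Roughly 15% counts as relatively narrow and roughly 30% as broad, which tells me how much contrast my series offers.

I will tabulate the mixtures separately and plot viscosity against SAXS radius spread for the pure vesicle batches, marking each point with its mean radius.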